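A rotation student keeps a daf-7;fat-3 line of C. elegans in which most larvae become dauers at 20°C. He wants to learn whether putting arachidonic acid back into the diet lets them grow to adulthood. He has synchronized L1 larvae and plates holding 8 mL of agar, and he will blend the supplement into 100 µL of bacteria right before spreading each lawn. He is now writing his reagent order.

**1. Most people would order free arachidonic acid first. What should he choose, and why?**

He should choose its methyl ester. When blended into food at seeding, the ester can lower dauer formation at a dose where the acid does not. Easier passage through membranes is the suspected reason, though this is unproven. The sodium salt dissolves more readily but is equivalent to the acid once buffered.

**2. How should he set up each plate?**

Stock volume equals target concentration times agar volume divided by stock concentration. For 50 µM in 8 mL, he blends 4 µL of 100 mM methyl arachidonate in ethanol into the bacteria. Using the lawn volume would underdose eightyfold. Controls get 4 µL of ethanol. He adds 80–100 larvae and counts dauers after 72 hours at 20°C.

**3. If he also tries the free acid and nothing changes, is arachidonate irrelevant?**

That does not follow, because the lipid may never have reached the tissues. He should compare the ester plates and measure arachidonate or its products in washed worms before accepting any negative.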